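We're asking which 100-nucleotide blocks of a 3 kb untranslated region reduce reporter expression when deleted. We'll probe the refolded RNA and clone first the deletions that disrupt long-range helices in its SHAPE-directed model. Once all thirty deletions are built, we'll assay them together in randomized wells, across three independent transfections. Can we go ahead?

You are ranking candidates by a criterion that some real ones may fail. Such rankings cause losses when the low scorers never get examined. SHAPE-directed models can omit functional long-range pairings, probably those that are short-lived or protein-dependent, so someone testing only the predicted helices would also need candidates from a fold without SHAPE.

Your model may well have such omissions. However, thirty deletions cover your whole region, and none is assayed until all are ready. A block containing a hidden partner gets cloned later and then receives exactly the same test, so the ranking cannot change which deletions reduce expression.

Go ahead with the single model. Build the full set, and compare each deletion with the intact reporter as planned.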